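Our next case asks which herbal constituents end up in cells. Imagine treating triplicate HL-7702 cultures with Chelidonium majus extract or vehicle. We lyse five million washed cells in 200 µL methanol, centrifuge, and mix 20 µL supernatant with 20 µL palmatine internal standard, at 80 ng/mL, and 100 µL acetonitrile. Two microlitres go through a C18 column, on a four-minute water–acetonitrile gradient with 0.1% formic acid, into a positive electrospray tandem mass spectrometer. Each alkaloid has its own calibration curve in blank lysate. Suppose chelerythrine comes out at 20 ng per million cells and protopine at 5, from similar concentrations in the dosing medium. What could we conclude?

Solvent precipitation followed by a short LC–MS/MS run is standard for drugs in plasma. It assumes that standards and samples share a matrix, and that samples contain no internal standard of their own.

Cell lipids and salts could suppress ionisation during a four-minute gradient. However, each alkaloid is calibrated in blank lysate, which supplies essentially the same interference, and each injection represents only about 7,000 cells. Erasing the result would require a fourfold differential effect beyond that already calibrated out, which is unlikely.

An alkaloid-rich herb could also contribute palmatine or a similar interfering compound. It would need to reach about 8 ng/mL in the lysate to raise the internal standard signal by 10%. Even then, both results would fall together and their ratio would survive. Treated lysate run without added standard would check the absolute values.

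Unlike plasma, cells are washed before extraction, so loosely held alkaloid can escape. Washing would have to remove three quarters of the protopine while sparing chelerythrine to create the whole difference, which is unlikely with brief, cold washes.

The results, equivalent to 500 and 125 ng/mL in the lysate, support the conclusion that the cells take up and retain about four times more chelerythrine than protopine under these conditions. Their similar molecular masses make this about fourfold in molar terms too. The measurement covers total cell-associated alkaloid, leaving open whether transport, binding, organelle trapping or slower metabolism explains the difference.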